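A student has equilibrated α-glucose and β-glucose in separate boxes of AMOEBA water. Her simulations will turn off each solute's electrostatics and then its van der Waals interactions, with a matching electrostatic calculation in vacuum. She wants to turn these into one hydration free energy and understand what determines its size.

Begin with the cycle. Discharging the solute in vacuum, inserting it into water and recharging it gives

ΔG(hydration) = ΔG(elec, vacuum) − ΔG(elec, water) − ΔG(vdW, water),

where each right-hand term describes switching an interaction off.

The aqueous electrostatic term grows with hydrogen-bond strength. That strength depends on oxygen lone pairs, which AMOEBA represents partly through quadrupoles. Conventional parameterization, calibrated on small alcohols, sets Q = sQ(gas) on hydroxyl oxygens, with s = 0.6–0.7.

At s = 0.7, the penalty is about 1 kcal/mol per hydroxyl, so five hydroxyls make hydration about 5 kcal/mol less favorable. Longer sampling cannot recover attraction missing from the parameters. She should therefore use Q(gas) = Q/s for every affected component, without scaling the hydrogens.

Experiment sees both anomers, so she then weights them 36% α and 64% β and compares with about −25.5 kcal/mol. Because glucose barely evaporates, that reference is uncertain, and finite-size-corrected dilute diffusion, expected near 6.6 × 10⁻¹⁰ m²/s, provides a second check.

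This argument covers dilute solutions. In concentrated ones, s = 1 worsens diffusion.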